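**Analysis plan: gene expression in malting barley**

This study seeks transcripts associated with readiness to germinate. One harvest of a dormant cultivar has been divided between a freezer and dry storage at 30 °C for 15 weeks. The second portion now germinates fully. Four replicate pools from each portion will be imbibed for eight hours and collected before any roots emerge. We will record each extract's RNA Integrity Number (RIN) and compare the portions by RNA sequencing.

**Expected quality.** We provisionally expect afterripened grain to score about two RIN units below dormant grain, even after imbibition. A blanket threshold of 7 could therefore eliminate one treatment. This estimate rests on limited evidence from rice, so a pilot will measure the barley gap.

**Acceptance.** Before submission, we will arrange for the facility to accept values near 6 and use one degradation-tolerant library method throughout. Both portions will be extracted together. Uniformly lower afterripened scores beside intact controls will count as a treatment effect. Poor controls, erratic replicates or scores well below 6 will trigger troubleshooting.

**Model.** RIN will not be a covariate in the primary model, because it is expected to track dormancy and could absorb real signal.

**Checks.** Both portions will also be incubated under conditions verified to be too cold for germination. We will compare expressed gene counts, the most abundant transcripts and clustering. If both afterripened sets have low RIN but only one diverges, degradation is an unlikely main driver, although individual transcripts may be biased.

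**Interpretation.** Increased respiratory or fermentation gene expression will be reported as possibly reflecting recovery from storage.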